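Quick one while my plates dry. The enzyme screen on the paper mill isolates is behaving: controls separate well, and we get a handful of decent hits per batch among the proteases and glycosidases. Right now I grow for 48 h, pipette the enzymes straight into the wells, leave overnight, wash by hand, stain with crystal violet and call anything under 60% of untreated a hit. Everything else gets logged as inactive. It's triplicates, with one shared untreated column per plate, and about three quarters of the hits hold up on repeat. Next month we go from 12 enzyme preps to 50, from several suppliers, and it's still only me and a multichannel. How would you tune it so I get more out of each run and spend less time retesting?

The biggest gain is to remove the spent medium and add enzymes in a buffer that suits them. Culture pH, secreted proteases and overnight regrowth can all hide good enzymes, and you currently never revisit negatives. Your 75% confirmation rate is healthy, so I'd keep the rest of the core assay.

With several suppliers, dose by protein, say 10 and 100 µg/mL, in duplicate at each dose. Agreement between doses gives you some confirmation in the first run. Spread six to eight matched buffer wells across each plate, plus blanks and a known hit as a reference. Commercial preps contain preservatives and surfactants, so test hits against their heat-inactivated versions.

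Replace the single cutoff with four bins: hits below 60%, borderline at 60 to 80%, increases clearly above the spread of your buffer wells, and no effect under these conditions for the rest. Proteases can sometimes raise staining, possibly by loosening a film that stays attached and takes up more dye, so an increase needn't mean inactive. Photograph plates before dissolving the dye to catch changes in coverage. If a prep raises staining at both doses, run it in cell-free wells, since some surfactants bind crystal violet, and use attached cell counts to tell extra dye from extra biofilm.

Keep the actual percentages, and retest only hits, borderlines and those consistent increases, together, from fresh cultures. Try the best at mill pH and temperature, and in protease and glycosidase pairs, adding the glycosidase first so it isn't digested.

To save your hands, array the preps in a deep-well master plate and freeze single-use copies, checking that your reference survives thawing. If washing becomes the bottleneck, peg lids let you dip all 96 at once. Pilot this on your current 12 preps before the rest arrive.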